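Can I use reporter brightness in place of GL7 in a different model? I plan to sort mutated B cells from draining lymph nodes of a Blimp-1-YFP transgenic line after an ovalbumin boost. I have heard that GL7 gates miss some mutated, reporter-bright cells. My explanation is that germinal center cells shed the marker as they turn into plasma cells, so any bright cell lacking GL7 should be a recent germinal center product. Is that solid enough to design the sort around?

Your explanation is the likely one, but it is unproven, and brightness alone cannot establish a cell's origin. The effect itself is known in heterozygous Prdm1-GFP spleens ten days after primary sheep red cell immunization. There, IgD-low, CD95-positive bright cells with little or no GL7 are mutated, whereas GL7-negative dim cells and conventional plasma cells mostly are not. You are changing the reporter, tissue, antigen and stage of response, so you need to check.

Take B220-positive, IgD-low, CD95-positive cells and plot GL7 against YFP, setting the detection threshold with wild-type germinal center cells. Provisionally keep GL7-positive reporter expressers and bright cells with low or absent GL7. This is workable in the spleen setting, though it has not been shown to raise yield or purity.

Count every fraction, then index-sort and sequence a few dozen cells across those you would keep and reject, including GL7-low dim cells and conventional plasma cells. Use follicular B cells for background and YFP-negative germinal center cells as the mutated reference. Run that pilot first, and set your final gates from its counts and mutation loads.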